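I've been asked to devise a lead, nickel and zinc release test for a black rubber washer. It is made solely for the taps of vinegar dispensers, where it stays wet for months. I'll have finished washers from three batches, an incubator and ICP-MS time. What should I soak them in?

Test sheets can differ from moulded parts, but these are the finished articles. I'm inclined to use a single liquid, so I should ask whether it would have to represent foods unlike itself. Each solvent frees its own share of a material's metals, and with elastomers an acid pass can conceal much greater lead or nickel release into 50% ethanol. Parts that also meet milk or alcohol therefore need both liquids, with the higher result counting.

This washer only ever meets vinegar, which is essentially dilute acetic acid, so there is no unlike food to cover. I'll use 3% acetic acid alone, at 2 mL per cm², for ten days at 40 °C, with replicates and blanks, and report the result for acidic, aqueous foods.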